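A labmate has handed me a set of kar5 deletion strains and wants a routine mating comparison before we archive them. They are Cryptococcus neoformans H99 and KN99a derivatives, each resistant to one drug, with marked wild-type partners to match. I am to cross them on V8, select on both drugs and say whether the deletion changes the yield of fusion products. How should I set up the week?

KAR5 makes me pause, because there is a cross in which its deletion gives a misleading count. In C. deneoformans JEC21 × JEC20, losing it from both parents leaves about a third of the colonies while joined cells go on fusing normally. There I would score fluorescent mixing before saying anything about a fusion defect.

My strains, though, are H99 and KN99a. Deleting KAR5 does not lower counts in this pair, so the assay raises no false alarm. I don't need to know why the backgrounds differ to go ahead with ordinary plating.

I'll start by growing all four parents afresh and confirming that each resists only its own drug. Then I'll wash them, adjust them to equal cell densities and mix the partners one to one.

The mutant and wild-type mixtures will go onto the same batch of V8 as replicate patches, with each parent also spotted alone. They can all incubate together in the dark at room temperature for our standard mating time.

Next I'll scrape each patch into the same volume of water and make serial dilutions. These go onto double-drug plates to count products and onto nonselective plates to count total viable cells. The unmixed parents should give nothing under double selection.

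Once colonies are visible, I'll choose countable plates and correct for dilution and plated volume. For each patch, the yield is double-resistant colonies per millilitre divided by total colonies per millilitre. I'll express the mutant yield relative to wild type and show the spread among replicates.

I expect the two to be similar. If they aren't, I'll check strain identity and input densities and repeat the cross before interpreting it.

There is no reason to build a fluorescent parent for this job. I'll pour the plates and report the counts as usual.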